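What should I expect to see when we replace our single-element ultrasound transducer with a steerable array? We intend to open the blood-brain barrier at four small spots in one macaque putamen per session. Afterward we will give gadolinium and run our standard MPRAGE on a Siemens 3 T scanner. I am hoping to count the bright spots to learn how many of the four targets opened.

Your count could come up short. Whichever transducer makes them, openings in macaque deep gray matter can be inconspicuous on 3 T MPRAGE yet stand out on T1-SPACE, a 3D turbo spin echo with variable flip angles. Suppression of flowing blood might explain this, as might greater sensitivity to dilute gadolinium.

Labs have had mixed results, so run SPACE (TR 700 ms, TE 6.4 ms) beside MPRAGE for a few sessions, swapping which goes first. Check each spot in three planes, since slow veins can remain bright. Switch only if SPACE wins in both orders.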